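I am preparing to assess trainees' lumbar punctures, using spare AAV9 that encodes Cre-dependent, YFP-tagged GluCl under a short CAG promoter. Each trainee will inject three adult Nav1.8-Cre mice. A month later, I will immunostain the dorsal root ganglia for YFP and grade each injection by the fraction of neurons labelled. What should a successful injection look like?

Your test treats visible protein as a stand-in for delivery. That holds only if a cell receiving the gene makes enough product to be told apart from one that didn't. With a low-abundance product, success and failure can look much alike.

With this vector, a good injection may give only a faint haze, and a fraction that changes whenever you adjust the threshold. The likely explanation is that the tag accumulates poorly when fused to a channel. Evidence is limited, so I can't give you an expected antibody count, but it would probably be too low, and you could fail competent trainees.

If you use this stock, grade by amplified in situ hybridisation for the YFP mRNA, which an eGFP probe detects unless recoding has spoiled the match. Costain neurons and measure around 300 per mouse, counting those more than two standard deviations above mean negative-probe background. Inject some Cre-negative mice too, to establish leak. Successful injections should give positives well above that level, mainly in small and medium neurons, and mice injected by an experienced operator can supply your pass mark.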